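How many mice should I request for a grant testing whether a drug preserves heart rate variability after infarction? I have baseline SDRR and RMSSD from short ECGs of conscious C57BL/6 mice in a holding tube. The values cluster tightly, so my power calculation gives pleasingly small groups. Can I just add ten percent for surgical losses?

Choose your strain by its baseline variability in that tube before calculating anything. Restrained C57BL/6 mice sit so low that infarction leaves your drug almost no decline to prevent. C57BL/6 × 129/Sv F1 hybrids have around three to four times as much variability and can drop by roughly 60–80%.

Findings vary between labs, so run ten-minute ECGs on both after your planned acclimatisation. If hybrids are severalfold higher, calculate from their spread, assuming a smaller drop and only partial protection. Expect about half to die after infarction, and request 2.5 males or two females per survivor.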